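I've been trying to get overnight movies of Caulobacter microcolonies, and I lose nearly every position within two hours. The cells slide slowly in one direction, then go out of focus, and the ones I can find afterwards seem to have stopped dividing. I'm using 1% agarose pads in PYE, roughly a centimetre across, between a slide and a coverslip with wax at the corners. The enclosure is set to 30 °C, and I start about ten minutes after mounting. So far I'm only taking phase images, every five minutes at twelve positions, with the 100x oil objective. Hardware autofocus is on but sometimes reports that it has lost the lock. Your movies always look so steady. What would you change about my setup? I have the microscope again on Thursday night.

Your pads are most likely drying out, which explains the sliding, lost focus and stalled growth. Seal the whole coverslip edge with VALAP, or use a Gene Frame. Use 1.5% agarose in PYE, leave air beside the pad for oxygen, and put spare agarose pieces inside for humidity. Spot 1 µl of dilute cells and let it absorb before covering.

Thermal drift may contribute, so warm the enclosure, objective and oil for three hours, and let the slide settle for 30 to 45 minutes. Keep positions close together near the pad's centre, and slow the stage to help autofocus hold.

Before Thursday, leave a sealed test slide overnight at 30 °C and check for microcolonies. If it shrinks or growth stalls, use a thicker pad in a humidified glass-bottom dish.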